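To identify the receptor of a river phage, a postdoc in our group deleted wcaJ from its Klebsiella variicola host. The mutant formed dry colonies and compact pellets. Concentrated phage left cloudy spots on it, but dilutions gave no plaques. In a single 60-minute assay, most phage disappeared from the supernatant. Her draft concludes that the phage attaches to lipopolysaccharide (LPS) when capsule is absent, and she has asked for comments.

The draft has not yet shown that capsule is absent. Dry, plaque-resistant mutants, including ΔwcaJ, can still carry high-molecular-weight polysaccharide and slowly adsorb most of the phage. Others look identical and stay near background, so the choice of mutant can shift apparent capsule-free binding roughly tenfold. Of the following requests, the first three matter most.

1. Test the wild type alongside two or more different capsule mutants. A spontaneous rough, resistant isolate would be a useful extra.
2. Examine their remaining polysaccharide. Take about 10⁹ CFU per strain through hot phenol and water extraction, protein and nucleic acid removal, ethanol precipitation, ultracentrifugation to remove LPS, and dialysis. Separate by 12% SDS-PAGE, stain with alcian blue and compare sizes. Totals can mislead when LPS increases as capsule declines. Silver-stain LPS separately.
3. Repeat adsorption with equal cell densities, sampling at 10 minutes and through to 60. Calculate the percentage as 100 × (1 − free titre / cell-free titre at the same time). End assays on productive hosts before progeny are released.
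4. Record spots and single plaques separately. The cloudy spots could reflect enzyme action on remaining polymer, and missing plaques do not prove failed attachment.
5. Complement the deletions and measure expression of adjacent genes, because one deletion can depress other transferases.

Binding that builds only in mutants with large polymer would point to residual polysaccharide. A mutant with intact LPS that scarcely binds would argue against LPS alone. If binding continues with no detectable polymer, a second receptor is more credible and should be tested with double mutants.

Support for this concern is limited and correlational, and other laboratories have had mixed results. She should let her own gel decide, and identify any band with capsule antiserum or a specific depolymerase, since the dye is not capsule-specific. Without a gel, the draft should report the adsorption and say that remaining capsular material has not been ruled out.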